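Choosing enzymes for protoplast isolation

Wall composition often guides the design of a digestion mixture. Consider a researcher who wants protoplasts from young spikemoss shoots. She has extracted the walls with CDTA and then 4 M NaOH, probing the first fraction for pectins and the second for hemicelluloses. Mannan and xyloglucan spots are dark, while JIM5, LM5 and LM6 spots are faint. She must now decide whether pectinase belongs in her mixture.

That decision has to wait until the alkali fraction has been probed for pectin. A chelator such as CDTA readily frees pectin from most plants, but in spikemosses the epitopes emerge chiefly with NaOH. Faint CDTA spots are therefore no reason to omit pectinase.

She should apply JIM5, LM19, LM5 and LM6 to the NaOH fraction. Including JIM5 may seem pointless after a treatment that removes methyl esters, but it can still recognize homogalacturonan there. Because this varies among laboratories, LM19 provides a check for the unesterified polymer.

Next, she divides each NaOH signal by the sum of the CDTA and NaOH signals, comparing unsaturated spots from equal starting wall mass. A value above one half means that her original assay missed most of the extractable signal, although it does not measure pectin mass.

Clear alkali signals justify trying pectinase in pilot digestions. If both fractions are faint, she needs sugar analyses of the starting walls, extracts and residue before calling pectin scarce, since much of the wall resists both solvents.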